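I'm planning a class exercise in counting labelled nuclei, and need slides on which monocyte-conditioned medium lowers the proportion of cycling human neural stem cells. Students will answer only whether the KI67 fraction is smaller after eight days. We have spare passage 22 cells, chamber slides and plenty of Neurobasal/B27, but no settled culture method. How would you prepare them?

Using whatever cells and medium are to hand can limit which responses you see, since culture conditions may mute one while preserving another. In this system, Neurobasal/B27 can keep differentiation markers from rising, and older cultures can lose their glial response. A question about fate would call for early passages in KnockOut DMEM/F-12 with B27.

Your students, however, are asking only whether KI67 drops, and that response survives each condition on its own, so it will probably survive the two together, which a trial slide can confirm. Hidden differentiation effects wouldn't change their answer.

Use the spare cells in Neurobasal/B27. Give half the chambers 25% conditioned medium and the rest 25% identically incubated cell-free medium. Fix on day eight, stain for KI67 with a nuclear counterstain, and code the slides for blind counting.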